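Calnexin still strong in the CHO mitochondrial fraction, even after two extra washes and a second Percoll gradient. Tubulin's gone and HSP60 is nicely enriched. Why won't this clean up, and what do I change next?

The calnexin is most likely in ER that is physically tethered to your mitochondria. Calnexin is abundant at these contacts, and attached membranes travel with mitochondria through washes and gradients. Losing tubulin shows that cytosol is gone, but says little about ER. Trapped ER in clumps or an overloaded gradient is possible, though less likely after two runs.

I'd drop the second gradient and try detaching the ER before the first.

1. Split one crude prep into three, at about 1 mg/mL protein, without protease inhibitors. Keep one portion untreated.
2. Give the second 10 minutes on ice in 150 mM KCl, 10 mM HEPES and 2 mM EDTA, pH 7.4, without magnesium, to loosen adhering membranes.
3. Treat the third with about 25 µg/mL trypsin for 15 minutes on ice to cut tethers, then add a tenfold excess of soybean trypsin inhibitor.
4. Pellet each at 7,000 × g for 10 minutes, which brings down fewer microsomes than a harder spin. Resuspend with a loose pestle and run identical gradients over a dense cushion, such as 50% isotonic Percoll. Attached ER probably acts as a float, so stripped mitochondria may band lower while still intact. Yours may not shift, so collect every fraction.
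5. Blot for calnexin, HSP60, TOM20, an intermembrane space protein such as AK2, and a luminal ER marker such as calreticulin. The luminal marker matters because trypsin can remove calnexin's cytosolic epitope while leaving the ER in place.

If salt lowers the ratio of calreticulin to HSP60, the problem was adhesion and that wash is enough. If only trypsin works, tethering is the likely cause. Use the lowest effective dose that retains AK2, accepting some loss of surface proteins. If neither helps, homogenise more gently, halve the load and take only the bottom of the mitochondrial band.

Anti-TOM22 beads are a fallback if you need surface proteins intact, though check hamster reactivity and expect some tethered ER. For respiration, residual calnexin rarely matters. For localisation, compare your protein's gradient profile with both organelle markers and confirm by imaging.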